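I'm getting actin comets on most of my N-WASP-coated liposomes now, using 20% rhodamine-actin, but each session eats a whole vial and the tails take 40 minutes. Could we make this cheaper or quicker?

Yes. Start by dropping to 5% rhodamine-actin, making up the difference with unlabeled actin. That cuts labeled actin use fourfold, still gives bright tails, and may speed things up, since heavily labeled actin polymerizes less well.

Next, shrink the reaction and split the vial. About 3 µL fills the space under an 18 mm square coverslip, which you can block with BSA and seal with VALAP. Snap-freeze single-session aliquots of freshly reconstituted labeled actin and store them at −80 °C. Dilute each into G-buffer, leave it on ice for at least an hour, and spin out oligomers before use.

For speed, watch one reaction from the start. If most of the wait comes before tails appear, nucleation or symmetry breaking is limiting, so preincubate the liposomes with N-WASP for 10 minutes and, in a purified mix, try doubling Arp2/3. If they linger in symmetric actin clouds, titrate capping protein over roughly 25 to 100 nM. If tails start early but grow slowly, try 2 to 4 µM cofilin with about 2 µM profilin to replenish monomers. In extract, use less dilution and fresh ATP regeneration mix instead.

Warming a purified system to 30 °C should also help. Since your assay works, change the labeling first, then test one speed adjustment at a time beside your current recipe.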